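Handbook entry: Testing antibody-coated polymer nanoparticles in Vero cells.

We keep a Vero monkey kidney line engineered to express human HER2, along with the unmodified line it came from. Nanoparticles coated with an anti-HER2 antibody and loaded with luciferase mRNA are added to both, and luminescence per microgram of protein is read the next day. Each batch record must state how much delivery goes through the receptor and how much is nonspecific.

The signal from an unmodified animal line can include delivery through its own version of the receptor, because an antibody against a human protein may also bind the ortholog. Subtracting that signal would overstate background and understate receptor-dependent delivery. Even an antibody that misses one species may bind another: cetuximab misses mouse EGFR but probably recognizes hamster EGFR.

1. Give both Vero lines vehicle, particles, and particles plus excess free antibody against the same epitope. Blocking measures background within the same cells, and blocking the parental line tests whether its signal is really nonspecific.
2. Add the free antibody an hour early and keep it present, so that receptors stay occupied. Titrate until inhibition plateaus, because a partial block inflates background.
3. Normalize to protein and subtract each line's vehicle blank, since blanks can differ. Call the unblocked value U and the blocked value B.
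4. Record U − B as receptor-dependent delivery and (U − B)/U as the dependent fraction for each line. Enter the engineered line's B as its nonspecific delivery, because this is what remains with the receptor unavailable.
5. Inspect parental U − B. A reproducibly positive value suggests entry through monkey HER2. Engineered minus parental then tells you only what adding human HER2 gained.
6. Check that an isotype antibody does not inhibit and that B approaches the signal from particles bearing an irrelevant antibody. These controls test whether the block is specific and complete.
7. Stain parental cells with the targeting antibody. Staining supports ortholog involvement, although confirmation takes knockdown or knockout.

Repeat this for every new antibody and host, since cross-reactivity varies. If blocking leaves the parental signal unchanged and both lines have similar nonspecific uptake, the parental line is an acceptable background for later batches.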